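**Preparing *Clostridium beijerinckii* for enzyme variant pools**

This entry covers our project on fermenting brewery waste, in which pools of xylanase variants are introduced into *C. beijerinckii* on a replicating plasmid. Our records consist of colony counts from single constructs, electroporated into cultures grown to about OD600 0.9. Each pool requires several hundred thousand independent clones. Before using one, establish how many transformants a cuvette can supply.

Test younger cultures before adding cuvettes. In the related *C. acetobutylicum*, early harvest with two washes and longer recovery can give on the order of a thousand times the usual yield. The evidence is narrow and laboratories disagree, so check it in our species as follows.

1. Grow serial starter dilutions overnight, anaerobically in 2×YTG at 37°C, so that one is still active in the morning.
2. Add 10 mL to 310 mL of medium and **collect at OD600 0.2–0.25**. This is the main change, and the large volume offsets the low density. Collect smaller cultures at 0.5 and 0.9 as well, because our optimum is unknown.
3. Pellet at 5,000 × g for 10 minutes at 4°C. Wash twice with ice-cold anaerobic 270 mM sucrose, 10 mM sodium phosphate, pH 7.4, to remove conductive medium.
4. Suspend the youngest cells in 1.6 mL and match the others to that concentration, so that cell number cannot explain a difference.
5. Add DMSO to 10% to allow storage at −80°C. Retest frozen aliquots after thawing for 20 minutes on ice, because their shelf life is unverified.
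6. Mix 590 µL with 10 µg of control plasmid, prepared to suit this host's restriction systems. Methylation requirements differ between species.
7. Chill for two minutes in a 4 mm cuvette and pulse. Begin with 2.0 kV, 25 µF and infinite resistance, keeping settings constant for a fair comparison.
8. Recover every sample for four hours in 10 mL of warm medium. Unequal times would let growth masquerade as uptake.
9. Concentrate to 0.5 mL and plate tenfold dilutions on selective agar, since lawns cannot be counted.
10. Compute colonies ÷ (micrograms × fraction plated), and adopt the density that repeatedly performs best.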